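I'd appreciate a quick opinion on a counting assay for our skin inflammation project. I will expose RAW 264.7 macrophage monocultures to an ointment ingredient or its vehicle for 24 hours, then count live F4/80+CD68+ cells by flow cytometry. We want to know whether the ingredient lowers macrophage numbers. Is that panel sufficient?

Yes, it is. These markers need help when a sample contains a mixed, recruited infiltrate. In mouse ear skin five days into infection with at least one vaccinia strain, for example, Ly6G+ cells also stain for F4/80 and CD68, and it takes Ly6G and Ly6C to count them apart from monocytes. Your wells contain a single macrophage line, with no recruited population to separate, so those antibodies would add nothing.

Seed equal numbers of cells and harvest every well identically, collecting floating cells along with the attached ones. Apply a fixable viability dye, stain surface F4/80, then fix and permeabilise for CD68. Set the gates with fluorescence-minus-one and isotype controls, and use counting beads to convert events to cells per well. Record total live singlets too, so that dimmer staining after treatment is not read as cell loss.

Go ahead with your existing panel, and compare treated and vehicle wells across independently seeded cultures.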